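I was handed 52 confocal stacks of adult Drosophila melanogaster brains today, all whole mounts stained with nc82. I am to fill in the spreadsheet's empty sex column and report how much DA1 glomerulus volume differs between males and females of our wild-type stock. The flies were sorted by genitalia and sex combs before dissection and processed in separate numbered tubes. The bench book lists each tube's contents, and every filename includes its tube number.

I will fill in the sex column by matching each filename to its tube in the bench book. Everything else rests on copying those labels correctly.

Would I gain anything by judging sex from the images? That becomes necessary when brains have been pooled or their records lost. In that event, relying on DA1 would cause avoidable mistakes, and I would look first at the protocerebral arch, ring and lateral junction, whose enlargement in males is a stronger signal. But these flies were sexed while intact and kept apart afterward. Their sex is already known, and DA1 is simply the thing I have been asked to measure. Ordinary segmentation and a comparison of two groups will do.

My order of work is as follows.

1. I will enter the labels and check that no tube has more stacks than it had flies.
2. I will ask a colleague to give me coded copies, so that my expectations cannot influence where I draw boundaries.
3. I will confirm the voxel dimensions and inspect the antennal lobes for tears or weak staining, settling exclusions while still blind.
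4. I will outline DA1 through successive slices on both sides, using the same boundary criteria throughout. Volume is the number of enclosed voxels multiplied by the volume of one voxel.
5. I will average left and right, because the fly is the independent unit.
6. I will retrace a handful on another day to see whether my outlines are repeatable.
7. I will decode the files, plot the individual values, and check for an odd tube or imaging session.
8. I will report each sex's mean and standard deviation, the ratio of the means, and their difference with a Welch 95% confidence interval.

I can begin with the bench book this afternoon.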